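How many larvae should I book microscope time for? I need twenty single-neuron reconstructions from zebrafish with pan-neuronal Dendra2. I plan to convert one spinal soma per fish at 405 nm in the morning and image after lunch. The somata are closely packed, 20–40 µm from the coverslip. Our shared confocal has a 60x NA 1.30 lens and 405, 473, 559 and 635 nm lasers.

Your count depends on each exposure selecting one object from a three-dimensional crowd. When one wavelength is enough to trigger a change, objects elsewhere in its cone are changed too, and repeating the procedure repeats the error. Here, 405 nm will also redden somata at other depths. Extra fish could simply give you more composite arbors, so settle the marking before the numbers.

Use primed conversion, which works on an ordinary confocal at your NA without optics to separate the beams. Its gel-derived axial width is about 4–8 µm, probably because conversion requires two beams at once. Combine 2–4 µW of 473 nm with 1–2 mW of 635 nm, measured at the sample. Scan a 4–5 µm circle within the soma at 2 µs per pixel for several seconds to a minute.

There is no established success rate in fish, so book a pilot first. Count the fraction with exactly one red soma in side views and a traceable arbor 2–4 hours later. Divide twenty by that fraction to size the main booking.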